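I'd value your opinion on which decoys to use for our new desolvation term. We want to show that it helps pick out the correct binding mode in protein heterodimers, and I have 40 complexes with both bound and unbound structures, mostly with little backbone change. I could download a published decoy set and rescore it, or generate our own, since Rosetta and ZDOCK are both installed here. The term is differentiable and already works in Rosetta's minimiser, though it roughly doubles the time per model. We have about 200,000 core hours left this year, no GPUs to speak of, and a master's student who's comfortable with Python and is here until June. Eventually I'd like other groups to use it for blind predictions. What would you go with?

I'd generate your own, using ZDOCK for breadth, replica exchange for harder competitors, and Rosetta refinement with and without your term. Rescoring a fixed set can flatter a new term because those decoys never had the chance to exploit its weaknesses, whereas a thorough blind search will.

- Start from randomly oriented unbound structures, run ZDOCK with dense sampling (54,000 poses), and cluster down to about 2,000 starts per complex.
- Refine each five times under each score. At one minute per baseline model and two with your term, that is about 20,000 core hours, but time a pilot on three complexes first.
- Refine the best 50 clusters much harder. To hunt for false minima, add low-resolution replica-exchange docking in RosettaScripts, since random starts often miss deep funnels. Check that four independent runs populate the same regions, and refine broadly, because low-resolution ranking is unreliable. About 36,000 poses per complex under both scores adds 72,000 core hours, plus the search.
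- Tune the weight on ten complexes and freeze it for the other 30, keeping homologues together.
- Report top-1 and top-10 success by CAPRI criteria, with paired bootstrap intervals over complexes. Include a baseline given equal CPU time, since users will ask whether the term beats simply sampling twice as much.

Keep refined native poses out of the ranking, but use them separately to distinguish sampling failures from scoring failures.

A published set is good for the student's first fortnight and for comparison with other scores. If time remains before June, add some flexible complexes, because your present set only supports claims about fairly rigid ones.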